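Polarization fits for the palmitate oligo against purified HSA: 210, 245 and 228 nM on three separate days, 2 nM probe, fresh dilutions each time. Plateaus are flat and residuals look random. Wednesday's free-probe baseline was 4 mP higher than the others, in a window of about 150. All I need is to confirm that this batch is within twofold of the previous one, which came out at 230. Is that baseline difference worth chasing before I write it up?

No, go ahead and write it up. Your three fits average 228 nM with a standard deviation of about 18 nM, against 230 nM for the previous batch. Twofold allows 115 to 460 nM, and every replicate sits comfortably inside that range.

A 4 mP difference is under 3% of your window and is ordinary day-to-day variation, of the size that small changes in temperature, background or instrument settings produce. If you fitted the baseline separately for each curve, the offset has already been absorbed. Even with a fixed baseline, it would move the Kd by something like 10%, far too little to alter your conclusion. The probe is also about a hundredfold below the Kd, so depletion is negligible, and the flat plateaus and random residuals support the fits.

For the record, I would include:

- Give all three values with their mean and standard deviation, keeping Wednesday's run in.
- State the twofold acceptance criterion and the previous batch's value.
- Note the probe concentration, buffer, temperature, fitting model and HSA lot. The lot is particularly useful for the next comparison, because fatty acid content affects palmitate binding.

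You could write: "The batch bound purified HSA with an apparent Kd of 228 ± 18 nM by fluorescence polarization (mean ± SD, three independent experiments, 2 nM probe). This is within twofold of the previous batch (230 nM) and meets the acceptance criterion."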